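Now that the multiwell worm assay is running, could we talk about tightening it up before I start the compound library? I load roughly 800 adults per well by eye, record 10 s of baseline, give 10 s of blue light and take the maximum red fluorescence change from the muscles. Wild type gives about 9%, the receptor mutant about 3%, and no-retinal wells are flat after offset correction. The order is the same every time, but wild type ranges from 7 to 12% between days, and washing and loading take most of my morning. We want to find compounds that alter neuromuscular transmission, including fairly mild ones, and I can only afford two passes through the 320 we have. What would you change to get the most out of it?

First, extend the blue light to about 120 s. Impaired vesicle loading or priming can leave the peak normal and show only as earlier fatigue, so 10 s could miss such compounds. Divide each trace by its own peak and average a late window, starting with 90 to 120 s. Keep amplitude as a second score, averaging around the peak since the maximum picks up noise. It catches receptor block and flags weak responses that, like delayed ones, can look sustained after scaling.

Normalise every plate to its own controls, since a swing from 7 to 12% is nearly as large as your whole wild type to mutant window. On a 96-well plate, I'd run 80 compounds, ten vehicle wells, two each of the receptor mutant and a fatiguing mutant such as unc-17, and two without retinal, scattering the controls as far as loading allows. That makes four plates per pass. Express responses relative to that plate's vehicle median, with DMSO matched throughout at 1% or less.

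Next, stop loading by eye. Wash one synchronised batch in bulk, count a few drops, adjust the density and dispense with a multichannel and wide-bore tips from a reservoir you keep mixing. A little Triton X-100, about 0.01%, stops worms sticking. This should shorten your morning too. Fix the age, retinal batch and time from washing to reading, as these are likely sources of the daily drift.

Before using the library, run a pilot on two days with vehicle, both mutants and a dilution series of a known blocker such as mecamylamine. The fatigue score is unproven for screening, so fix the window where unc-17 separates best and confirm it on fresh wells. Try a light intensity series too. Half to two thirds of the maximal response leaves room for mild inhibitors and enhancers, but check that it still exposes fatigue. Include 400 worms per well, and switch if it's no noisier. If vehicle wells vary by 10%, duplicates will only dependably reveal changes of about 25% or more.

I'd run both passes at the same concentration, say 30 to 50 µM for an hour, on different days with positions shuffled. Rank on the average for each score and favour compounds that agree in both passes. Check raw baselines as well, because fluorescent compounds, quenchers and drugs that raise resting calcium all distort dF/F. Save any leftovers for dose responses on the best hits.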